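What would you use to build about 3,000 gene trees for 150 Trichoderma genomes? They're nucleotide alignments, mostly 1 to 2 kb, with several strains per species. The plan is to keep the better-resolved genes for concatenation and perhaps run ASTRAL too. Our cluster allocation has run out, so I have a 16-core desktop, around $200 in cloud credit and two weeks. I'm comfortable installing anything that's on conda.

I'd use IQ-TREE on the desktop, running 16 single-threaded jobs through GNU Parallel. At a rough 10 to 30 minutes per gene, you'd finish within four days. Time 50 random genes first, and keep the cloud credit for concatenation if memory runs short.

Use `iqtree -s gene.fa -m MFP -mset HKY,GTR -B 1000 -T 1`. If that's too slow, replace `-B 1000` with `-fast -alrt 1000` for SH-aLRT supports, or fix the model to GTR+G. FastTree is quicker, but its supports can run much higher than SH-aLRT, so the same cutoff may pass nearly everything. If you need it, calibrate against IQ-TREE on those 50 genes.

Rank genes by support between species, since near-identical strains drag averages down, and check long branches for paralogs. Concatenate the best few hundred, partitioned by gene.

Give ASTRAL all the sound gene trees and a strain-to-species map. Weighted ASTRAL, in conda's aster package, saves choosing a cutoff for collapsing weak branches.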